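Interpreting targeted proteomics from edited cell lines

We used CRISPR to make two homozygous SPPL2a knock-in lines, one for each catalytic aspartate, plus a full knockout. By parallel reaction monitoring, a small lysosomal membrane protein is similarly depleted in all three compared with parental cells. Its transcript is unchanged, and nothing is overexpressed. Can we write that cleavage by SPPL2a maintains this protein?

Best answer: For now, write that both aspartates are needed. Besides performing catalysis, they could form part of a docking site that keeps your protein safe and whole. Editing the endogenous gene would destroy both roles just as a mutant plasmid would.

Build another knock-in that stops catalysis through the PAL motif instead. Screen substitutions for normal SPPL2a abundance and location, with no detectable processing of the CD74 N-terminal fragment.

Using normalized peptide intensities from independent clones, calculate R = (knock-in − knockout)/(parental − knockout) and a confidence interval. Immunoprecipitate the small protein from each line as well, and quantify SPPL2a peptides relative to bait peptides, since bait amounts will differ.

An inactive PAL line with R close to one rules out a requirement for cleavage. Reduced binding in the aspartate lines would then suggest protective docking. Depletion in every inactive line supports your sentence when binding survives, but remains ambiguous when it does not.

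The evidence behind this advice is limited to one pair, with overexpressed mutants. Your pull-down will show whether a PAL change spares binding in SPPL2a.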